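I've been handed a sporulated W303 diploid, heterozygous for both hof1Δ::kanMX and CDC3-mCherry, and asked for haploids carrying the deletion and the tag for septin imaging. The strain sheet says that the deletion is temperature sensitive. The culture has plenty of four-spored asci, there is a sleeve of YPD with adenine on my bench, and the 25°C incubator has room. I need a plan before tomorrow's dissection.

I must dissect directly onto synthetic complete glucose plates. W303 hof1Δ spores die on YPD at 25°C, even with extra adenine, whereas most grow on synthetic medium at that temperature.

Today I'll pour plates containing, per litre, 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements, including adenine, tryptophan, leucine, histidine and uracil. They will be nonselective, so that wild-type sisters grow as controls. After the usual digestion and dissection, I'll allow roughly four to seven days at 25°C. At 30°C, even these plates would fail.

Mutant colonies divided by wild-type colonies should come out near one. If the ratio is poor, I'll split more tetrads between both media at 25°C and a cooler temperature, then use the best condition.

Rich medium harms established mutants too, so patching, marker scoring and stock cultures all stay on synthetic medium at 25°C. I'll promptly freeze several independent, typically small segregants, since an unusually healthy one may have adapted or acquired a suppressor.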